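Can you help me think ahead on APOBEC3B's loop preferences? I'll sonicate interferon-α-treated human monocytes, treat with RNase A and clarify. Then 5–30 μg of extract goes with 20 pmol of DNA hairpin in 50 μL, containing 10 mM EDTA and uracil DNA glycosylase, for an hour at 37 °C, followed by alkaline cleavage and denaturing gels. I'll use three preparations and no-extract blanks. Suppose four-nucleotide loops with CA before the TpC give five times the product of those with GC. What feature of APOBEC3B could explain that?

Before reaching for a structural explanation, I need to ask which enzyme makes the product. Interferon-α strongly induces APOBEC3A in monocytes, whereas APOBEC3B is expressed weakly there at best. APOBEC3A is also the more active deaminase and readily attacks TpC at the 3' end of short hairpin loops. RNase A relieves RNA inhibition without selecting for APOBEC3B, and EDTA suppresses nucleases while leaving both deaminases active. APOBEC3B would have to supply most of the activity for the ratio to describe it, and here I'd expect it to supply very little. Three preparations would reproduce the same misattribution, and no-extract blanks couldn't reveal it.

Next I wonder what else differs between the two substrates. If the loops are CATC and GCTC, the second has a G that could pair with the target C, tightening the loop and making that base harder to flip out. That could contribute substantially. Uracil excision can also vary with loop structure, so it needn't cancel in the ratio, although excess glycosylase for an hour should reduce this. Matched uracil-containing hairpins would check it.

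Could other extract proteins sequester one hairpin? They would need to remove roughly four-fifths of one 400 nM substrate while sparing a nearly identical one. Crude extract binds DNA, but that much capacity and selectivity together seems unlikely.

So I wouldn't assign the fivefold difference to any feature of APOBEC3B. It would most likely reflect APOBEC3A acting on loops that present the target cytosine differently. I'd confirm that by selectively depleting APOBEC3A, checking the reagent's specificity because APOBEC3A closely resembles APOBEC3B's catalytic domain. To study APOBEC3B, I'd use purified enzyme or express it in cells lacking APOBEC3A, with a catalytically dead control and measurements at low conversion. Only if the preference held there would I test residues around the active site, especially loops 1 and 7.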